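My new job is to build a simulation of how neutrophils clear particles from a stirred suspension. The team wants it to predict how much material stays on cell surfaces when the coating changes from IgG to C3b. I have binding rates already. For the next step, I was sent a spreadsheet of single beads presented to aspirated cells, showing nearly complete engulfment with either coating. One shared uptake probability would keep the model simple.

I should measure uptake in freely mixed samples before setting that parameter. Pipette delivery can hide C3b's poorer internalization, so my model would leave too little material on the surface.

I will request shaken incubations with fluorescent beads, equally coated and short of the uptake plateau, then chilled and read with and without an external quencher. Dividing the quenched by the unquenched background-corrected mean of all neutrophils gives S, and free beads likewise give r. Each coating's simulation must reproduce its own internalized share, (S − r)/(1 − r), at that incubation time. The pipette recordings can inform only engulfment mechanics.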